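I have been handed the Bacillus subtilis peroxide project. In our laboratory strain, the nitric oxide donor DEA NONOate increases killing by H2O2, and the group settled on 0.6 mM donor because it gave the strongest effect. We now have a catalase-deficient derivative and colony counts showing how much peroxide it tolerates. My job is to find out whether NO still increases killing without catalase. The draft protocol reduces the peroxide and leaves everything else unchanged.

I need to lower the donor too. In E. coli, a little NO fully blocks respiration and promotes peroxide damage, while more inhibits catalase but also protects. Without catalase, our 0.6 mM could cancel its own sensitization and give me a false negative.

I'll start at 0.06 mM with roughly bacteriostatic peroxide, then cross 0, 0.06, 0.15 and 0.6 mM with several peroxide levels, including zero. Combined survival below the product of the single-agent surviving fractions means sensitization. These doses may not transfer to Bacillus, so I'll check how little donor stops oxygen consumption.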